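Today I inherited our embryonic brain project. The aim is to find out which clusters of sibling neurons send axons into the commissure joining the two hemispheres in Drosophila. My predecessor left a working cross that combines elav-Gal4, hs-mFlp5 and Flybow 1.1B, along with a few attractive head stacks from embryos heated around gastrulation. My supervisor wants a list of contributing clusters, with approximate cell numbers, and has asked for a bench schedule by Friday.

My main concern is which clusters get a chance to be labeled. In the nerve cord, switching seems to occur once neuroblasts delaminate, often after one division, so an early pulse undersamples those that emerge late. If the brain behaves similarly, I could overlook whole contributors. That explanation is an inference from another tissue, so I must compare two timings before assuming it holds here.

I will make one-hour egg collections at 25°C and keep two cohorts, each heated only once. Cohort A gets its pulse at stages 5–8, roughly 2.5–3.5 hours after laying. Cohort B gets its pulse at stage 11, roughly 6–7 hours after laying. I will begin with sealed agar plates in a 37°C bath for 28 minutes and adjust the duration until neighboring clones can be told apart.

Both cohorts then go to 14.5°C to limit further switching. A stays for 16–18 hours and returns to 25°C for 5.5 hours. B stays for 20 hours and returns for 2 hours. The final warming brightens the signal. I will image live at stages 16–17, placing each clone against the default GFP in the cortex and neuropil.

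I will classify clusters by position and axon route, keeping a running count for each cohort. Types that turn up mainly in B would suggest the same bias, although I must check that they are not just the younger portions of early lineages. Those early lineages are best described from A. If a type stays rare, I will shift the pulse toward its neuroblast's delamination before mounting more embryos.

My cell numbers will be minimums, because the oldest neurons and their axons may lack the clone's color. I will note omissions against dye-labeled references where these exist. Any claim about a complete lineage will need DiI labeling of a single neuroectodermal cell.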